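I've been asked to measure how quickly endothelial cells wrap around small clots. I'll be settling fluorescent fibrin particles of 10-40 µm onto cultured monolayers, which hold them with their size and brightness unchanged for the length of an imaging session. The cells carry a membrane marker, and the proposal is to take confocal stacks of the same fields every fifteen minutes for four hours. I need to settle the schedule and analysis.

Do I need to shorten this because the particles are fibrin? Timing becomes a problem when clots of this size are injected into a rat's carotid and sought in brain sections a day later. They can be undetectable by then despite good delivery, which is why that work calls for early sampling and beads to verify the injection.

My clots will sit on cells that keep them intact and bright for the whole session. I will see each one in the first stack and follow it through the rest, so both its arrival and its whereabouts will be on record. Marker beads and a persistence pilot would add nothing to that. Nor would I swap the clots for beads, since cultured endothelial cells take up the two differently and my question is about fibrin.

I'll keep the four-hour schedule. In each stack I'll classify every clot as resting on the surface, partly wrapped or enclosed, using side views of the membrane marker. Then I'll plot the enclosed fraction against time for each culture.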